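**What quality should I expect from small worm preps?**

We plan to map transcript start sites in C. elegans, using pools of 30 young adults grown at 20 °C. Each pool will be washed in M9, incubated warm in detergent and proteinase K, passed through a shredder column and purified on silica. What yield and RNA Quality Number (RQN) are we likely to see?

**Best answer**

Your target spends a while mixed with biological material that may still be active. Whenever that happens, reactions can continue, and you collect less of the original molecule and more of its remains. In yeast membrane assays, for instance, the yeast's own enzymes split a newly made fatty acid product, so counting only the intact product makes a favoured substrate look unpopular.

Your waiting period is the digestion, when worm nucleases probably reach the RNA before being inactivated. Broken transcripts lose their connection to their true 5′ ends, so you could miss start sites or mistake breaks for them.

Expect a normal yield but an RQN near 5 out of 10. Proteinase K lysis damages worm RNA even when shredding and purification follow, whereas bead-milling undigested worms recovers about as much, essentially intact.

As a starting point, put each pool in 350 µL of RLT buffer with 1% beta-mercaptoethanol and a 5 mm steel bead. Mill immediately for two 2-minute runs at 20–30 Hz, then spin and purify the supernatant. Pilot three pools, looking for sharp ribosomal peaks and an RQN of at least 8.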